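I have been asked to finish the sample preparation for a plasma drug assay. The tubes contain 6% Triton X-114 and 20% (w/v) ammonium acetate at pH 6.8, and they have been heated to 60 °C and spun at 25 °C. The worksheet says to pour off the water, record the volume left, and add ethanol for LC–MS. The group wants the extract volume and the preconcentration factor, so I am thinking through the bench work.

Before I record any volume, I need to draw off any aqueous liquid lying underneath the surfactant. At 20–30% ammonium acetate, the viscous extract can sit between two aqueous layers, and pouring removes only the top one. I will count the layers in one tube first. If there are three, I will decant, lower a microsyringe to the bottom, and slowly withdraw the lower layer. Then I can measure the surfactant volume, Vs, and add ethanol.

My theoretical preconcentration factor is Vsample/Vs. I will state that Vsample means plasma and account for the ethanol separately. Following the worksheet would put Vs + Vlower in the denominator, so a lower layer as large as the extract would halve my answer. It would also send extra salt to the instrument. Close replicates would not reassure me, since every tube could share the error.

I have no dependable figure for that lower volume, so I will measure it. A second spin will show whether I left any behind.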